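When an inhibitor disturbs two processes that feed one outcome, we tend to credit everything to the one on its label.

Take sea urchin embryos. Smad6 inhibits a signal called BMP, letting a band of ciliated tissue spread over one side. At slightly higher doses it also suppresses a second signal, Nodal, probably through related machinery. Now band identity spreads everywhere, exaggerating BMP's role.

Or take clotting. GsMTx-4 blocks channels that sense force, but also weakens a platelet's response to ATP, which promotes clot growth. To separate the two, you silence the ATP receptor first and ask what more the drug does.

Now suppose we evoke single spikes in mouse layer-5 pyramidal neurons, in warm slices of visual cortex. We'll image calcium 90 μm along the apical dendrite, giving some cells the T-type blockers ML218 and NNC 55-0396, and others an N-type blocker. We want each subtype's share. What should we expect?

Again we're reading a target's job from a drug's whole effect, side routes included. Our Nodal, our ATP receptor, is the spike itself. Analogy won't give you the direction, which has to be measured. Here the T-type pair can lower the spike, so a calcium drop of about a third probably overstates T-type entry. N-type block can raise calcium by about a quarter, because BK potassium channels lose their activation and the spike broadens. You'd calculate a negative share!

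Laboratories disagree on these effects, so image the spike at your own site under each treatment. If it shrinks, leave the share unresolved and try an unrelated blocker. If it broadens early, block BK first with 1 μM iberiotoxin. Adding the N-type blocker should then lower calcium.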